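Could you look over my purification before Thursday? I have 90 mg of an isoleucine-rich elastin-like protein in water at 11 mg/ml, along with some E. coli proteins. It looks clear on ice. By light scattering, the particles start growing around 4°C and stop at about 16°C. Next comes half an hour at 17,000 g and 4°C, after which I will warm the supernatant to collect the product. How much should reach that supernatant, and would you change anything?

Most people would first add urea to keep everything dissolved, but 4 M can push the transition beyond practical warming, defeating your collection step. Shorten the spin first. Your protein is barely into its transition, so most should stay suspended, with losses growing as the spin continues. Budget for roughly 60 mg after half an hour, or a little over 70 mg after 2 minutes. These estimates are loosely established, so compare pellet and supernatant on a gel. Start at 2 minutes and go longer only if contaminants remain.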